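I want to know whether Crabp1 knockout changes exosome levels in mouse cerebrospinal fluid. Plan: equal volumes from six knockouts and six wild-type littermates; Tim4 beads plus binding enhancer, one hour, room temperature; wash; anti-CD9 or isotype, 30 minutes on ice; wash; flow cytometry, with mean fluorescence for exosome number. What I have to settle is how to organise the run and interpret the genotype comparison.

The obvious reading is that higher bead fluorescence means more exosomes. Tim4 captures phosphatidylserine-bearing vesicles, and anti-CD9 reports how much CD9-positive material each bead has collected.

Bead saturation could undo this by making different samples look alike. However, a mouse yields only roughly 5–15 µl of cerebrospinal fluid, which is dilute in vesicles, so filling the beads is unlikely. A short dilution series of pooled fluid in the same run will show the working range.

Process all twelve samples together, blinded and with genotypes interleaved, using identical bead numbers and cytometer settings. Exclude bloody samples, spin out cells, and keep calcium in the buffers because Tim4 needs it. Include a buffer-only blank, gate on single beads and subtract each sample's isotype signal. Treat each mouse as one replicate, and report the knockout to wild-type ratio with its confidence interval, accounting for litter.

The straightforward comparison holds as a relative measure. A consistent shift means that knockout changes the level of CD9-positive exosome material, expressed as CD9 signal per volume of fluid.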